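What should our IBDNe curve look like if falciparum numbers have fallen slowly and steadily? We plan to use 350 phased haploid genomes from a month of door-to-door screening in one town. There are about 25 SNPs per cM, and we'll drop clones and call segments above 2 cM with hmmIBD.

Missed short segments are the familiar worry, but hmmIBD copes well at your marker density.

Collecting so narrowly in place and time, however, tends to catch close kin. Because all parts of the history are estimated together, their unusually heavy sharing can leave a mark well away from the present.

In your case, sibling parasites will remain after the clones go. Expect an overall decline, possibly interrupted around generation 20 by what resembles a collapse and rebound. Simulations trace this partly to segments with ancestors under 1.5 generations ago, whose removal greatly reduces it. Not every lab sees the same thing, so test it yourself.

Simulate your steady decline with matching sample size, markers and recombination, and compare fits with and without those young segments. Since field segments have unknown ages, also try pruning pairs at several thresholds from half to a quarter of the genome shared, checking in simulation that this unproven shortcut doesn't inflate recent sizes. Resist moving to 4 cM, which retains the siblings' segments and worsens the older estimates. Report the decline, and flag any dip as possibly due to relatives.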